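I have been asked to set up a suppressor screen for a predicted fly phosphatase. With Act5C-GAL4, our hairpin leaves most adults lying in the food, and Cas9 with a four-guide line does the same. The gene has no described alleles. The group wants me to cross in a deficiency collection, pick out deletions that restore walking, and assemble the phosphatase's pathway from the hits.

Those hits will reveal the pathway only if losing the phosphatase is what stops the flies walking. Two reagents with different off-targets feel convincing, but so many insults weaken flies that each could be doing its own damage. I could spend a year mapping suppressors of hairpin toxicity.

I need nulls first. I will cross the guide line to nos-GAL4 with UAS-Cas9 and sequence two independent frameshifting deletions of essential coding sequence. Then I will score trans-heterozygotes at the knockdown temperature, inverting vials before eclosion so that immobile adults get counted.

If they cannot walk, I will try rescue and build the screen. If they are normal, I will run each reagent in null and wild-type backgrounds and compare knockdown-to-sibling counts of walking adults, using an odds ratio and its confidence interval. Protection in nulls would fit genetic compensation. Collapse without a functional target would expose that reagent's effect as an artifact and rule it out for the screen.

For now, my report will say that the requirement is unconfirmed.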